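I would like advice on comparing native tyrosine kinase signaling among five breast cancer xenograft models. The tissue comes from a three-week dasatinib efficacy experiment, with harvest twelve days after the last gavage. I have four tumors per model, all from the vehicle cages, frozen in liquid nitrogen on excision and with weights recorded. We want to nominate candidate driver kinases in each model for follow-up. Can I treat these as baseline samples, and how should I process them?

Yes, you can. Leftovers from an efficacy experiment are a concern when the animals received weeks of dasatinib, because Src family kinases and other targets can remain underphosphorylated for one to three weeks afterward. Your tumors all came from mice given vehicle. They had no drug exposure to recover from, so an ordinary baseline comparison is appropriate.

1. Keep the tissue frozen until lysis, and use a denaturing buffer with phosphatase inhibitors. Digest equal amounts of protein from every tumor.
2. Label the peptides with isobaric tags. If you need more than one multiplex, spread every model across the sets and include the same pooled reference in each.
3. Capture phosphotyrosine peptides with antibodies, clean them up by metal affinity, and analyze them by mass spectrometry. Run a little of the immunoprecipitation supernatant as well, and use its channel medians to correct loading. Link the sets through the pooled reference.
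4. Check that replicates resemble one another. If a tumor stands apart, review its weight and handling record.
5. For every site, divide the mean intensity in one model by the mean across the whole cohort. Keep sites elevated more than 1.5-fold, and make sure that no single tumor accounts for the elevation.
6. Run kinase enrichment on each model's list. Favor candidates supported by several substrates, since a kinase's own phosphorylation is a limited guide to its importance.
7. Check whether protein abundance, tumor size or immune content could account for the leading signals.

The resulting rankings are hypotheses, and five models cannot validate a predictor of drug response. Test the leading kinases by inhibition or knockdown. You need no correction for the twelve-day interval and no replacement animals.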